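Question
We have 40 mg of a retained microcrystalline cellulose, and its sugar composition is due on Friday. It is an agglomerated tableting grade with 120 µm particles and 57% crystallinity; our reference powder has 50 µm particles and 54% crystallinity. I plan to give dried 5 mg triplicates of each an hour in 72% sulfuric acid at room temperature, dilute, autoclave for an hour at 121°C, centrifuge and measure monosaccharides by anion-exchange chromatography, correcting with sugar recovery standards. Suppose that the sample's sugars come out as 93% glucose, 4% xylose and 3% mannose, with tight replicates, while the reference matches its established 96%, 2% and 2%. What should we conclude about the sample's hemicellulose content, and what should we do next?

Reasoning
Taken at face value, the sample contains 7% hemicellulosic sugars against 4% in the reference. These are shares of the sugar that reached the detector, however, and they describe the powder only if it dissolved and hydrolysed completely.

The concentrated acid must first penetrate each particle and disrupt the crystalline cellulose. The difference between 57% and 54% crystallinity is too small to explain much. Size and agglomeration could matter more, since a wetted surface can swell into a gel that shields the interior. After dilution, autoclaving readily hydrolyses accessible xylan and mannan but does little to surviving cellulose crystals. Centrifugation then removes those crystals unseen. The resulting liquid would be short of glucose and apparently enriched in both minor sugars.

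The controls do not exclude this. Recovery standards start as free sugars, so they correct for degradation but not for failure to dissolve. The finer reference may dissolve fully, and tight replicates may reflect a repeatable shortfall. Excess degradation is a poor alternative explanation because it would preferentially destroy xylose, lowering its share.

The size of the required loss is a useful test. Moving from 96 parts glucose per 4 of other sugars to 93 per 7 requires about 45% of the glucose to go missing. That is a large failure for porous agglomerates, so a real compositional difference remains quite plausible. Xylose doubling while mannose rises by half slightly favours that reading, but rounding makes the evidence weak.

The existing data can separate these cases. Complete hydrolysis of 5 mg should give about 5.5 mg of sugars, including roughly 0.39 mg of xylose plus mannose if the enrichment is real. The artefact would give about 3.1 mg in total, with only 0.22 mg of those two.

Higher hemicellulose is therefore not yet established. Calculate yields per dry mass now, and report 7% if total recovery matches the reference. If it falls short, finely grind the remaining 25 mg and repeat the triplicate, stirring thoroughly in the concentrated acid, before issuing Friday's figure.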